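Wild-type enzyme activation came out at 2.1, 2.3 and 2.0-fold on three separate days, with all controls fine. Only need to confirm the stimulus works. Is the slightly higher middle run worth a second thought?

No, that's ordinary day-to-day variation. Your runs average 2.1-fold with a standard deviation of about 0.15, or 7%, which is tight for a biological response. Three independent days with good controls confirm that the stimulus works.

Keep all three values, report the mean with the individual points, and move on. Use the same dose and timing from here, and include stimulated and unstimulated wild type in each experiment so that you always have a same-day comparison.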